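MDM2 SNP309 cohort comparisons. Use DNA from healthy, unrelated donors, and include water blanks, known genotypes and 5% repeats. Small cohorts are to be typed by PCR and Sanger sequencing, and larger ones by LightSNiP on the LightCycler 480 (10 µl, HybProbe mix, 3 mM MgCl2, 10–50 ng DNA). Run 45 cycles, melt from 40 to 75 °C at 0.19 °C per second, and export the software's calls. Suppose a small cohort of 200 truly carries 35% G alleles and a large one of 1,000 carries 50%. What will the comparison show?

The comparison will show a clearly higher G frequency in the large cohort, close to 50% against 35%.

The cohorts supply 400 and 2,000 alleles, giving standard errors of about 2.4 and 1.1 percentage points. The 15-point difference is more than five times its own standard error, with a 95% confidence interval of roughly 10 to 20 points and an expected P value well below 0.001. Under Hardy-Weinberg equilibrium, the TT, TG and GG proportions should be about 42%, 46% and 12% in the small cohort, and 25%, 50% and 25% in the large one.

Each cohort is typed by a different method, so a calling bias could in principle pass for a population difference. However, sequencing and probe melting both distinguish these three genotypes reliably, and the known genotypes would expose systematic miscalling, while the blanks and repeats cover contamination and inconsistency. Even a 1–2% genotype error rate would move the allele frequency by only about a point, far too little to create or conceal this gap.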